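A rule tuned on one class of things carries that class's proportions wherever it goes. Today's reading gave me an example. Simulators estimate a membrane's stiffness from ripples shared by its two layers. A box sized for a simplified model can be too small for an all-atom one, whose layers move together only over longer distances. Running longer cannot supply ripples that don't fit.

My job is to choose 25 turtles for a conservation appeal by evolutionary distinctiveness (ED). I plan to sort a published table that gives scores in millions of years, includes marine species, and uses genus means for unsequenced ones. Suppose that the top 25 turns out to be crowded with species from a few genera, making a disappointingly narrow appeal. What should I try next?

Before lengthening the list, I should ask which numbers were obtained on something else. Borrowed values describe their source and may fit the borrower badly. Sequenced turtles are my simplified model, and their genus mean is the reused box. A longer list, like a longer run, would keep the faulty assumption.

The analogy gives no direction, but genus means are known to average about 40% high for randomly omitted species. Ordinary turtles could therefore be displacing distinctive ones whose tree-derived scores are sound. Labs' findings on imputation are mixed, so I need to test this.

I won't rank the two kinds of score as equivalent. I'll fix the topology of the best dated molecular tree, constrain each missing turtle to its genus, and sample complete trees. Then I'll rank by median fair-proportion ED and plot old scores against new, to see whether the imputed ones sit above the 1:1 line.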